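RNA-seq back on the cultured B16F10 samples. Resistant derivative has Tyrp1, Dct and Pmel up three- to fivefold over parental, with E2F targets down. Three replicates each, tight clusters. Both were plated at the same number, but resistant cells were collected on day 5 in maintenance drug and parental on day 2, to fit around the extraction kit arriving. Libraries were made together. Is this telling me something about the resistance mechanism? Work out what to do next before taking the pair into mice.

I can't call this a resistance mechanism yet. The resistant cells had three extra days in culture and were in drug, and crowding, spent medium or drug exposure could each raise pigment genes and lower E2F targets in B16. Tight clusters and shared library preparation don't remove that confounding. A differentiated, MITF-high state remains plausible, but culture conditions are my first bet.

Next I'll grow both lines with and without drug, including resistant cells washed out for about a week. I'll collect on days 2 and 5, in three independent runs, with matched feeding and seeding adjusted to give about 60% confluence on day 2, noting pellet color and dendritic shape. Lysates can wait at minus 80, so kit deliveries needn't set the timing. qPCR for Tyrp1, Dct, Pmel, Mitf and Mki67 should be enough.

If day 5 parentals reproduce the signature, it's density or medium. If it follows drug in both lines, it's a drug response. If it persists in matched, drug-free resistant cells, I'll resequence and test whether Mitf knockdown restores sensitivity. If it disappears, matched sequencing is still the way to find better candidates.

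Before mice, I need mycoplasma tests, doubling times and a growth-rate-corrected dose response after washout, since slow growth can mimic resistance. If resistance holds, I'll bank both lines and run a small take and growth pilot, then start treatment at matched tumor sizes. I'll keep both below 80% confluence at every passage, because crowded, blackened B16F10 can form tumors poorly despite good viability. The resistant line may simply be darker, so I'll judge each pellet against a sparse culture of the same line before replacing it with a fresh thaw.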